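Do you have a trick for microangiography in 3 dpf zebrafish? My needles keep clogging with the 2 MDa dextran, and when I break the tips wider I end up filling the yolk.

Keep the fine tip and clean up the dextran, because the clogs are most likely undissolved aggregates. Make it at about 5 to 10 mg/mL in PBS or Danieau solution, diluting further if it is still viscous and you have signal to spare. Warm it to 37°C in the dark until fully dissolved, then spin at top speed in a microfuge for 10 minutes just before use and backfill from the top of the supernatant. A 0.45 µm spin filter helps with stubborn batches, although you may lose some dye.

Break the needle at an angle to give a sharp opening of roughly 5 to 10 µm, or bevel it if you can. Keep the tip submerged between fish, since dextran dries into a plug very quickly, and use just enough back pressure to stop medium and blood being drawn in. Blockage before you touch a fish suggests aggregates or drying, whereas blockage after a puncture suggests tissue or backflow. Load several needles so you can swap when a clearing pulse fails.

For the yolk problem, lay the tricaine-anaesthetised larva on its side in an agarose groove or 1% low-melt agarose. Aim for the common cardinal vein where it enters the sinus venosus, approaching at a shallow angle, almost parallel to the yolk surface and towards the heart. The vessel is very superficial, so draw back slightly once you are through the skin. Give one small test pulse, ideally under fluorescence. Dye should pass through the heart and reach the trunk within seconds. If it pools, reposition before giving more. Then deliver about 2 to 4 nL in several pulses and image within about half an hour.

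If you still hit yolk, try the caudal vein just behind the cloaca, which is a smaller target but clear of the yolk extension. Check for brisk circulation first, because too much tricaine can make a good injection fill poorly.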